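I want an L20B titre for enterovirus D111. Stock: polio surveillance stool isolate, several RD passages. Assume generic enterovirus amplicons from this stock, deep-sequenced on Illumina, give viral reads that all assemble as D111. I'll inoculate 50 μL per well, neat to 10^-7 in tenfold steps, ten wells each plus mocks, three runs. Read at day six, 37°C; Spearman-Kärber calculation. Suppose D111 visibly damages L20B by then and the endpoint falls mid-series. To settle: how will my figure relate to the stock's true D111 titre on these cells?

I'll follow a virion from the stock into the well. It is a sturdy, non-enveloped enteric particle, so the minutes spent in dilution medium should cost it little, and 37°C should suit it. It then meets a mouse cell, which it may infect less efficiently than the RD cells it grew in. That inefficiency is part of what an L20B titre measures. With cycles of very roughly eight to twelve hours, six days allows many rounds of spread, and I'm given that the damage is visible by then. A few late wells might be missed, but each shifts the estimate by only 0.1 log.

Could poliovirus be travelling alongside it? This is a surveillance stool isolate, and L20B cells carry the human poliovirus receptor, so even a minority population could set the endpoint. An endpoint around 10^-3 to 10^-4 with 50 μL would require about 2 × 10^4 to 2 × 10^5 infectious doses of poliovirus per mL. Against a rough guess of 10^7 to 10^8 per mL for an RD-grown stock, that is 0.02 to 2 percent, which deep sequencing of generic amplicons should ordinarily reveal. Poliovirus also thrives in RD cells, so it would be unlikely to stay a hidden trace through several passages. With all viral reads assembling as D111, I can set this aside.

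I therefore expect your figure to match the stock's true D111 titre on L20B within ordinary assay error, roughly 0.2 to 0.3 log per run and somewhat better for the mean of three. A mid-series endpoint should give Spearman-Kärber the fully positive and fully negative dilutions it needs. Multiply the reciprocal endpoint dilution by 20 and report it as TCID50 per mL on L20B at day six and 37°C.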